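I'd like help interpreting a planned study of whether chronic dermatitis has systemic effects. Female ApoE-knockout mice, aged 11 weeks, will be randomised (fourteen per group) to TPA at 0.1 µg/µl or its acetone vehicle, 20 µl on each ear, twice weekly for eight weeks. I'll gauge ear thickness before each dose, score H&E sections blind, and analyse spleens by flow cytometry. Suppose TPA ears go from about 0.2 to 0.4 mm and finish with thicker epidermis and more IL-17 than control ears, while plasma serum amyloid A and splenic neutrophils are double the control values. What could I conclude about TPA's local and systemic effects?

You could conclude that repeated topical TPA causes chronic local skin inflammation and raises markers of systemic inflammation in female ApoE-knockout mice, assuming the differences are clear against the variation between animals.

The local evidence fits together well. Doubled ear thickness alone could reflect oedema, but measuring before each dose captures swelling that persists for days, and the thicker epidermis and higher IL-17 support a sustained, psoriasis-like response. Randomisation and the vehicle group account for acetone, handling and the inflammatory background of these mice. Average the two ears so that each mouse counts once.

The systemic evidence comes from two different responses. Plasma serum amyloid A mainly reflects the liver's acute-phase reaction, while more splenic neutrophils indicate a myeloid response far from the ears. A doubling of serum amyloid A is modest, since it can rise a hundredfold or more in acute inflammation, so low-grade systemic inflammation is a fair description.

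Saying that the dermatitis itself caused these changes is a further step. Each treatment delivers 4 µg of TPA, roughly 0.2 mg/kg, and because TPA acts at nanomolar concentrations, a portion absorbed or swallowed during grooming could contribute directly. Mediators from inflamed skin are a plausible route, but this design cannot separate the two. Attribute both effects to topical TPA treatment, and reproduce the systemic findings in an unrelated dermatitis model if you want to credit the skin specifically.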